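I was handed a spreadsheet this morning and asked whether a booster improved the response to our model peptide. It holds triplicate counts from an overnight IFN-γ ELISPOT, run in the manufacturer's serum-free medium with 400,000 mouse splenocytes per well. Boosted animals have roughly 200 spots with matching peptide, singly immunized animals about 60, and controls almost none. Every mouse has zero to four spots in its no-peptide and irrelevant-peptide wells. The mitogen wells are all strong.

One group stands out in a proprietary medium, so I should consider where its spots come from. Such a medium can itself stimulate cells from one immunization group while leaving the others quiet. When that happens, the affected animals have high counts without peptide, and I would split their cells, along with those of the other groups, between that medium and protein-free RPMI.

Here, though, the boosted mice's own no-peptide wells are nearly empty, animal by animal. Those wells held the same cells in the same medium, so the medium is not generating the spots. The irrelevant peptide is quiet too, and the mitogen shows that the cells could respond. I have no reason to repeat the plate.

I will average each set of triplicates, subtract each mouse's no-peptide mean from its matching-peptide mean, and multiply by 2.5 to get spots per million cells. Then I will plot individual mice and estimate the difference between boosted and singly immunized groups, with a confidence interval. I can interpret that difference as peptide-specific recall.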